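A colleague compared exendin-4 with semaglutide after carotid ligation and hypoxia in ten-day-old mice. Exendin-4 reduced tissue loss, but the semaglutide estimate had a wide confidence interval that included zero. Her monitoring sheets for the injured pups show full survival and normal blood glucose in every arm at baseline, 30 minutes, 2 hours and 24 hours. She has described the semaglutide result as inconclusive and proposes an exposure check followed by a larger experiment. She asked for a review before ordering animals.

Her reading is sound, and the work should go ahead. A semaglutide null can mislead when the drug makes injured pups hypoglycaemic, because low glucose aggravates brain damage and can kill animals that are then assigned the worst score. This can happen at a dose where exendin-4 is well tolerated, and it would call for a lower dose with oral glucose. Here, however, glucose stayed normal in the injured animals themselves, at both early and late readings, and none died. There is nothing for supplementation to correct, so glucose arms would use pups needlessly.

She should verify the dosing solution and assess exposure as proposed. Brain cAMP about 30 minutes after intraperitoneal injection offers an indirect sign of engagement. If exposure looks adequate, she should review the treatment timing and size the repeat for the smallest reduction in tissue loss worth detecting, with randomisation within litters and blinded measurement. Meanwhile, “inconclusive” is the right description, since her interval allows both benefit and no effect.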